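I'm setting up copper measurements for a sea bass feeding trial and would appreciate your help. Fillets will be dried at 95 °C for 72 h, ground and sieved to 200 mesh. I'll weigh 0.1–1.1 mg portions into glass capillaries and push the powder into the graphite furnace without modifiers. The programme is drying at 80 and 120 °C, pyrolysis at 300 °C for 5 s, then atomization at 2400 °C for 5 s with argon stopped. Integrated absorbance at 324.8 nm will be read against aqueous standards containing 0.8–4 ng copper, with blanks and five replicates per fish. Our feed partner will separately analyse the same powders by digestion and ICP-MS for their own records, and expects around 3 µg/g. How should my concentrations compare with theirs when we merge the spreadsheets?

At 3 µg/g, your portions contain about 0.3–3.3 ng of copper, so those above roughly 0.3 mg fall within your standards. The difficulty is the pyrolysis step. Five seconds at 300 °C only begins to char fish protein and fat, leaving much of the portion to decompose during atomization. With argon stopped, the resulting smoke and vapour stay in the light path while you measure copper. Your aqueous standards and blanks produce none of this, and replicates will not average it away.

You don't mention background correction. Without it, this attenuation will be counted as copper. With it, such a large, fast background can still cause errors in either direction. Digestion removes the organic matrix from your partner's samples.

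Copper tolerates roughly 1000–1100 °C without a modifier, so ramp to that range under flowing argon, hold until the background is small, use background correction and check a fish reference material.

As written, expect your values to be more scattered than theirs and probably too high, so fix the programme before merging the data.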